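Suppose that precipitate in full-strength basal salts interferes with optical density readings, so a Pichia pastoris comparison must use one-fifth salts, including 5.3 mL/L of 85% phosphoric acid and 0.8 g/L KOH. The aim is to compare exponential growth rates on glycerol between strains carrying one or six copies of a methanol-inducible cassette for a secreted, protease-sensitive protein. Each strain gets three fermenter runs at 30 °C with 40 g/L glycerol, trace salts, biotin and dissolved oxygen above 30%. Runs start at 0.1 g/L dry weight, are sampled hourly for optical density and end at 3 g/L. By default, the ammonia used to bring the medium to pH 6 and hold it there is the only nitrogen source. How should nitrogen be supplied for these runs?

The proposal takes its nitrogen supply from a recipe designed for full-strength salts and dense cultures. That recipe needs no ammonium salt because neutralising its phosphoric acid loads the medium with ammonium before inoculation, and pH control adds more as the cells grow. Diluting the acid fivefold also cuts that initial charge, so the question is whether enough remains.

Since 85% phosphoric acid is about 14.7 M, 5.3 mL/L gives 78 mM. Reaching pH 6 takes roughly 1.1 equivalents of base, or 86 mM, of which KOH supplies at most 14 mM. Ammonia must provide the remaining 70 mM or so, which is about 1 g/L of nitrogen. Making 2.9 g/L of biomass at roughly 8 to 9% nitrogen consumes about 0.25 g/L, or 18 mM. Even without replenishment, around 50 mM should remain at the end, far above the level expected to limit uptake.

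Aeration could in principle strip some of this away, but at pH 6 less than 0.1% is free ammonia. Assimilation also releases protons, so the controller should replace most of what is consumed. Any delay in dosing at low cell density is covered by the fourfold starting excess.

The six-copy strain might need more nitrogen if it were producing much more protein. However, glycerol represses the methanol-inducible cassette, and only about 5 to 6 g/L of the 40 g/L will be used. Leaky expression could not plausibly consume the surplus. The product's protease sensitivity would matter during induction, but these runs measure uninduced growth and end well short of starvation.

A supplement might still be defended as a way of equalising the vessels, but the same acid charge and pH set point already fix their starting ammonium at nearly the same value. Adding an ammonium salt would raise the ionic strength without relieving any limitation.

I recommend proceeding as planned, with the ammonia used to reach and hold pH 6 as the sole nitrogen source.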